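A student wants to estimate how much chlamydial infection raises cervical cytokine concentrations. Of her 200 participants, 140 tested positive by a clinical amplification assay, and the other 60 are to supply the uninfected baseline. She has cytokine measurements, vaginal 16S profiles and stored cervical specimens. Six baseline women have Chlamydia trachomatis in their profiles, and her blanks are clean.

1. How can reads appear after a negative test?

The diagnostic swab can miss organisms that another swab collects, whatever the assay's detection limit. At 70% prevalence and 95% sensitivity, about a tenth of negatives are infected.

2. What would discarding the reads do to her estimate?

Most of the six are probably infected, so their inflammation could raise the baseline and shrink the difference.

3. What should she do first?

She should run replicate chlamydia-specific qPCR on their stored specimens, checking that blanks and women negative by both methods stay negative. She should then reclassify confirmed cases and estimate the difference under both labelings.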